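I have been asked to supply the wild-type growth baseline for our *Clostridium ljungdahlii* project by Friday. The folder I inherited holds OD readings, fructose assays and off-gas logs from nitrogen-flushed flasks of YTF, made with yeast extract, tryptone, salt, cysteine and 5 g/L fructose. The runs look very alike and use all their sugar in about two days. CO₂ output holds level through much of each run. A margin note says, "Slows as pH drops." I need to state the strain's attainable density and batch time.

I should rerun this with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate, before quoting any baseline. Plain YTF is iron-limited for this organism, and I expect the supplement to cut the time by about half and give over half as much biomass again.

The level CO₂ output is my clue. A growing population should ferment faster and faster, then stop abruptly when the fructose ends. Cells without enough iron just work through it at a fixed pace, very repeatably. Nobody has actually tested the margin note.

My expectation rests on few replicates and single ingredient lots, so here is how I will check ours.

First, I will overlay the fructose assays on the gas logs to verify that sugar remained during the flat stretch.

Second, I will inoculate fructose-free medium with anaerobically washed cells. An early peak there belongs to growth on yeast extract and tryptone.

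Third, I will prepare flasks with twice the extract, twice the tryptone and twice both. If flattening comes later, those powders probably carry the scarce nutrient.

Fourth, I will split one preculture among separate nutrient additions, including two iron salts matched for iron content. Should nothing respond, acidity and product inhibition are next.

Fifth, I will try 0, 5, 10 and 20 µM iron and regress cumulative CO₂ at the start of the plateau on dose, treating flasks that never flatten as lower bounds. With intercept a and slope b, our background is roughly a/b and the addition is (expected total CO₂ − a)/b. At two CO₂ per fructose, that total is about 56 mmol/L.

Finally, I will make sure the rate rises right up to sugar exhaustion and take density and time from those flasks. Iron also shifts products towards ethanol, so the dose must stay fixed in later enzyme comparisons.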